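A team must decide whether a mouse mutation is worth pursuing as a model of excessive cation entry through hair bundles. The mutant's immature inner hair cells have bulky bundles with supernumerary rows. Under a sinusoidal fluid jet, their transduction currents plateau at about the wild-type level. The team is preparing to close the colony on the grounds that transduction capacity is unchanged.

**1. Do these recordings justify closing the colony?**

They do not yet justify it. Bulky bundles may move too little to engage every row, making a larger capacity look normal. A more powerful sinusoid could rupture the bundle before revealing the difference.

**2. What should the team measure first?**

They should choose an amplitude that leaves the rows together and give two matching bursts, inserting a sustained step toward the tallest row. They can start with 100 ms at a quarter of peak drive, then cautiously strengthen only the step until the second response stops increasing. Using identical timing in both genotypes, they should divide the second mean peak-to-peak current by the first, excluding sweeps after damage.

**3. How should the ratio guide the decision?**

A mutant ratio above one, with reproducible currents exceeding wild type, argues for keeping the line, although it does not establish excessive entry in living animals. Ratios near one with flattened peaks support the original reading. Because the technique is thinly supported, any gain should be checked against burst pairs lacking the step.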